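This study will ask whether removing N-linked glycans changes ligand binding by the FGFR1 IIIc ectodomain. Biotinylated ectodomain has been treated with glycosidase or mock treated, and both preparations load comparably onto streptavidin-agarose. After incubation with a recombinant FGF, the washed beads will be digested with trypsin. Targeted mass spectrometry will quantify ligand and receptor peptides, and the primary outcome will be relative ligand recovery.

The ligand will be FGF2. Although less basic, FGF1 can adsorb strongly to this support, and digestion would pool adsorbed and receptor-bound protein, pulling the treatment ratio toward one. Every sample, including matched empty beads, will receive 5 µg FGF2, washes containing 0.3% Nonidet P-40, and thorough PBS washes to remove detergent. Because support for these conditions is limited, analysis will proceed only if empty beads yield much less ligand than mock-treated receptor beads. We will subtract empty-bead FGF2 intensity, normalize to receptor peptides lacking glycosylation sites, and compare preparations.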